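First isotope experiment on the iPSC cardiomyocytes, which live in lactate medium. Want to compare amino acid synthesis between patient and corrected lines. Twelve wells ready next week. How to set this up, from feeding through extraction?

I'd use uniformly labelled 13C lactate, fully replacing the usual lactate at the same concentration (typically 4 mM), so the cells keep their familiar fuel. Give each line five labelled wells and one unlabelled control, matched for age and density.

Feed with ordinary medium the day before. Rinse once with warm lactate-free medium, then label for 24 hours, using dialysed serum if you use any. Avoid GlutaMAX, which releases unlabelled alanine. Save fresh and spent medium, since much new alanine is exported.

Working one plate at a time, rinse quickly with cold saline, place on dry ice and add 500 µL of 80% methanol at -80°C per well of a 12-well plate. After 15 minutes, scrape, then spin at 16,000 g for 10 minutes at 4°C. Store supernatants at -80°C and keep pellets for protein normalisation.

Correct for natural abundance and compare alanine, glutamate and aspartate labelling relative to intracellular lactate. Expect little in serine or glycine. If serine matters, spike uniformly labelled 13C glucose into the existing medium of separate wells and extract at 10 and 30 minutes, which leaves little time to adapt. This compares routing of new glucose into serine and may not suit lactate-fed cardiomyocytes, so first check that 3-phosphoglycerate labels well and similarly in both lines. If transamination is your interest, use alpha-15N glutamine instead.

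The lactate design shows its contribution to each amino acid. For rates, which a plateau can hide, use the five wells for 0.25, 1, 3, 8 and 24 hours. Either way, repeat across three differentiations before trusting a genotype difference.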